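Dear student,

Whenever you correct one measurement by another, you inherit whatever the second one does.

Urine chemists divide metabolite signals by osmolality, the overall concentration of solutes, to allow for dilution. Background signals don't dilute, however. When someone drinks heavily, osmolality drops, and a flat signal becomes an apparent surge.

Microscopists track calcium by dividing two signals from the dye Fura-2, trusting that fading will cancel. The signals can fade at different speeds, so the ratio wanders while calcium stays put. In both cases, the reference breaks the correction's assumption.

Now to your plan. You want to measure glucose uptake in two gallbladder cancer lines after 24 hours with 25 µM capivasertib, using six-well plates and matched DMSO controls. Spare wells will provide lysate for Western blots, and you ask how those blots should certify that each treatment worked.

The obvious reference, total AKT, is also open to change during the experiment, and would shift any ratio built on it. Sustained capivasertib can lower it, as drinking lowers osmolality. You would overstate pAKT, or reject good batches as badly loaded. Microscopists can extrapolate their drift from a baseline, but your single endpoint needs another reference.

Please divide every band by actin or a total protein stain. Certify evenly loaded batches whose pS6 falls against vehicle, with pPRAS40 as confirmation, and treat AKT loss as allowable but optional. Before measuring uptake, run about three pilots to fix your limits and see whether pAKT shows its usual rise.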